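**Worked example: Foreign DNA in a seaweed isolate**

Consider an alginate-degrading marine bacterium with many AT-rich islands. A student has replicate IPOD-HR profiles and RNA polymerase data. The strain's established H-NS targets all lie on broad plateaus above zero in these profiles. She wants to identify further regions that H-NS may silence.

Check the sign of known targets first. Enrichment calling fails when silencer-bound DNA is depleted from the interphase, as often occurs at AT-rich *Vibrio cholerae* islands. Such cases require negative calls too, confirmed before polymerase subtraction.

Here the targets are positive, so conventional calling suffices. Seed where the median of 512 bp smoothed scores across at least 1,024 bp exceeds the 90th percentile of 256 bp smoothed scores. Extend while above threshold, stopping at zero crossings, and retain reproducible, well-mapped, polymerase-poor domains as candidates.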